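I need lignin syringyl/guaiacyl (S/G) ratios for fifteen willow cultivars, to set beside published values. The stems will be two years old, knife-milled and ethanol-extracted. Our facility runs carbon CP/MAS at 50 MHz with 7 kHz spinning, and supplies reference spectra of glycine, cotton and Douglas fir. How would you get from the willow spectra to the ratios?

You might reach for the fir as a pure G signal to subtract. That would treat behaviour seen in one material as universal, and such assumptions make a new material seem more like the familiar one than it is. Someone who trusts swabs because they recover bacteria well from steel will overrate their recovery from copper, where injured cells probably die during swabbing.

Fir could likewise lend willow a false resemblance to softwood. Its G signal has a shoulder at 153 ppm that hardwood G probably doesn't match, so real S would be subtracted too. In poplar, this approach can halve the ratios and flatten differences while leaving the order roughly right. Your cultivars might then look poor in S beside the published ones.

I would use constrained fitting, which in poplar can agree much better with HSQC and pyrolysis mass spectrometry. Place pseudo-Voigt peaks, initially 90% Gaussian, at 153 ppm for S and at 148.5 and 146.5 ppm for G, and include any overlapping neighbours. Refine them on a representative cultivar, then fit all fifteen with only amplitudes free. S/G is the first area over the sum of the other two. Willow is an extrapolation, and other labs' results are mixed, so send several cultivars for HSQC before making your comparison.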